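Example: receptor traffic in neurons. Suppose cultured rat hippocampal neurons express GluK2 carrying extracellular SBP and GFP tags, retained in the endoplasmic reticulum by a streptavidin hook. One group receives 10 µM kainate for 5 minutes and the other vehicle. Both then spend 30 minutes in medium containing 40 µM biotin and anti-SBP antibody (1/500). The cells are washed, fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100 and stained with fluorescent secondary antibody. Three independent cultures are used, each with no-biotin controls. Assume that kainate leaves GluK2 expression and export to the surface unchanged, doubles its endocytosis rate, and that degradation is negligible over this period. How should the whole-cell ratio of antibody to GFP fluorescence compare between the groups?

Biotin releases GluK2 from the hook, allowing it to travel to the surface. While the cells are alive, antibody in the medium can bind only receptors that have exposed their SBP tag outside. The no-biotin controls establish the background.

Doubling endocytosis might seem likely to lower the signal, because fewer receptors remain on the surface. However, antibody is present throughout the 30 minutes, and bound antibody travels inward with the receptor. Triton then lets the secondary reach both surface and internalised antibody, and negligible degradation means neither pool is lost. Faster uptake would matter if many receptors were internalised before being labelled, but with antibody in excess and surface residence typically lasting many minutes, that loss should be small.

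The antibody signal therefore reports cumulative surface delivery, while GFP reports total tagged receptor, and kainate changes neither. More of the label may appear in intracellular puncta after kainate, but the whole-cell ratio of antibody to GFP should be about the same in both groups.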